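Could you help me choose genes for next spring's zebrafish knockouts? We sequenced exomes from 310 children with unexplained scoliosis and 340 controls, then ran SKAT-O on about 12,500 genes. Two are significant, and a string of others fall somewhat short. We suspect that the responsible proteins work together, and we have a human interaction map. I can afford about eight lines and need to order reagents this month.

Choose from connected candidates found by HotNet2, plus any strong isolated hits. HotNet2 mostly filters the genes you supply, so settle that list first.

Keep network genes with Benjamini–Hochberg q < 0.5. If fewer than 20 qualify, as is usual, take the 20 with the smallest p-values, significant or not. Assign them heat of −log p, and everything else zero.

Supplying only your two hits leaves nothing to discover, while supplying 50 or 100 can make most reported genes false leads. Review each survivor's variants before committing a fish line to it.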